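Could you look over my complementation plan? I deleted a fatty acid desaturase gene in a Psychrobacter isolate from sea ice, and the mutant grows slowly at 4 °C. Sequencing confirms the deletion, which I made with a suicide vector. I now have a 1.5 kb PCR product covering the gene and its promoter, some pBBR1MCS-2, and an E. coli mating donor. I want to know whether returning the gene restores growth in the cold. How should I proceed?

Keep that PCR product frozen until you have a vector your isolate maintains. Despite its broad-host-range label, pBBR1MCS-2 can fail to replicate in Psychrobacter, leaving you without transconjugants even when transfer works. Making the deletion tested delivery and integration, but not replication.

1. Obtain a mobilizable shuttle with a native Psychrobacter replicon, such as pPS-BR. Alternatively, amplify the replication gene, its promoter and the origin from a Psychrobacter plasmid, and insert them into pBBR1MCS-2 without interrupting its functions.
2. Mate the empty shuttle into your mutant, with plain pBBR1MCS-2 in parallel. Laboratories have had different results, and the plain vector does support complementation in at least one strain, so check yours.
3. Compare transconjugants per recipient. Success with only the shuttle points to replication. If neither works, test both donors with a permissive host.
4. Purify transconjugants and recover intact plasmid. Grow them without antibiotic at 4 °C for the length of your growth assay, then score the fraction of colonies still resistant.

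Clone the desaturase into a backbone that passes, and keep the empty version as your control.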